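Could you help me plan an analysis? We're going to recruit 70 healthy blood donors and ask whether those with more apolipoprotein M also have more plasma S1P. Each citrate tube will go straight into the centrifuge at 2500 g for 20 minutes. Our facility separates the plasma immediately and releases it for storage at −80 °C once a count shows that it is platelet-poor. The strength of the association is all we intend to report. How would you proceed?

I would keep your preparation and run a standard correlation.

A spin like yours needs attention when someone compares absolute S1P with values from another protocol. It can read a little above a moderate spin that clears most platelets, and because that varies by laboratory, such a comparison needs blood split between the protocols. You are asking only about an association within identically prepared samples, and hard spins barely alter this one. Platelet-rich plasma would weaken it considerably, but your facility's release count already rules that out.

Here is the plan.

1. Process all 70 donors as you describe.
2. Assay both analytes from the same draw, with your normal quality controls, and adjust for the 10% dilution by citrate.
3. Draw a scatterplot and calculate Pearson's correlation if the relationship looks linear, or a rank correlation otherwise. A value near 0.6 is typical of healthy people.

You need no pilot, second spin or conversion. Go ahead with recruitment, and report the coefficient with its confidence interval and your processing details.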